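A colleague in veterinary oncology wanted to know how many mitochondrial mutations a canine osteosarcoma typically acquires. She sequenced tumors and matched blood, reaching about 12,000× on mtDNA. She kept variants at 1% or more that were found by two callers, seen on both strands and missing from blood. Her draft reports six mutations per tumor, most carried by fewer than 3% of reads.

Six may be a severalfold overcount, since so many calls sit near the cutoff. Her depth suppresses random noise, but systematic errors can fool both callers, occur on both strands and fall just short of detection in blood.

She should recount, keeping her caller agreement and requiring more than 5% in the tumor, less than 1% in blood and two supporting reads per strand. Any mask of error-prone sites must suit the dog genome, because human coordinates do not transfer.

Next she should plot these confident calls by substitution, strand and trinucleotide context, with the control region apart. Human tumors show mostly heavy-strand C>T and light-strand T>C, but her own confident set is the proper yardstick. She should then make matching plots for 1–2%, 2–3% and 3–5%. Extra transversions, especially T>G, and fading strand bias point to artifacts.

The draft should use 5% unless every lower bin she adds matches that yardstick, and should list abnormal bins as unresolved. This default rests on limited human evidence, so her plots are the test of whether dogs sequenced her way allow less.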